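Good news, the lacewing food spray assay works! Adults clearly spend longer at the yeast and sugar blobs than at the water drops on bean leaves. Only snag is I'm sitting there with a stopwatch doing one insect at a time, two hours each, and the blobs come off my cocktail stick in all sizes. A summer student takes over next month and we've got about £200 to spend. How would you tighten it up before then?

Replace the stopwatch with a camera and film six to eight dishes at once, one lacewing in each. A webcam or old phone, stand and diffuse light should cost about £100. Score the videos in BORIS, which is free, and check whether your first 30 minutes give the same answer as two hours.

Spend about £60 on a pipette and tips, and dispense 10 µL of both bait and water, trimming the tips if they clog. For thick paste, use a 1 mL syringe. Equal leaf discs on agar stay flat and keep insects from hiding underneath.

Water drops can dry within two hours, and lacewings may or may not linger at any moist blob. Check by running matching plain agar blobs against both bait and water, with other agar covered. If agar beats water, make it your control.

Write a one-page protocol fixing the recipe, starvation period, time of day, side alternation and what counts as contact. Run one batch yourself to confirm the preference holds, and keep those videos for training the student.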